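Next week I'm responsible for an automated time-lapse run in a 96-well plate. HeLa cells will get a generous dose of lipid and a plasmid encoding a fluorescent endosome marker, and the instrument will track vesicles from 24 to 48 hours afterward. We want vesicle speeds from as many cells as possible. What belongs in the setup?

The software can only track survivors, so good movies could disguise heavy losses. Lipofection can kill upward of half my HeLa cells, in large part through caspase-driven apoptosis, and imaging extra fields won't save any. Blocking caspases improves survival and can about triple the share that looks fluorescent. My question doesn't concern caspases, though I'll remember that rescued cells may remain stressed. Alongside DMSO-matched and untransfected controls, I'll dose the wells with 100 µM Q-VD-OPh 20 minutes ahead of the complexes and maintain it through hour 48, including in the imaging medium.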